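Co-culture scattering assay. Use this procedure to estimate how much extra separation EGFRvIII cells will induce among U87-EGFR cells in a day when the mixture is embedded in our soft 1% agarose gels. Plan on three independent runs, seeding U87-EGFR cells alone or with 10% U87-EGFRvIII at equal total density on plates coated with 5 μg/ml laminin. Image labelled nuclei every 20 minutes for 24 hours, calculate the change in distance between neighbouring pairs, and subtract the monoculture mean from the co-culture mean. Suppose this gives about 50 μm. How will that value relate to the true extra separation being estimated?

I picture myself as a U87-EGFR cell landing on laminin. Within minutes my integrins engage, and over the next few hours I spread and begin crawling. Signals from nearby EGFRvIII cells encourage me, and with a firm grip and open space, I can plausibly gain an extra 50 μm from my neighbour in a day.

Now I am mixed into warm agarose, which sets around me while I am still rounded from detachment. Any brief temperature stress should pass, and secreted factors still diffuse to me. But when I push out a protrusion, my integrins find nothing to bind. The pores are roughly a few hundred nanometres across, while my nucleus needs openings of a few micrometres, and my proteases cannot cut agarose. Hours later I am still in the same pocket. By the next day I may have divided, but my daughter sits beside me.

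I wonder whether softness and three dimensions would merely shrink the effect. In soft collagen I could still grip, remodel and invade, so some of it might survive. Here, retaining even a fraction would require me to travel through a mesh I can neither hold nor enter. My counterpart in the monoculture is equally trapped.

I therefore expect the true extra separation in 1% agarose to be close to zero, at most a few micrometres, so the 50 μm overestimates it by nearly its whole value. It describes migration on laminin-coated plates. I would confirm this by tracking nuclei in the agarose itself, and use collagen or a laminin-rich matrix if the aim is to study three-dimensional scattering.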